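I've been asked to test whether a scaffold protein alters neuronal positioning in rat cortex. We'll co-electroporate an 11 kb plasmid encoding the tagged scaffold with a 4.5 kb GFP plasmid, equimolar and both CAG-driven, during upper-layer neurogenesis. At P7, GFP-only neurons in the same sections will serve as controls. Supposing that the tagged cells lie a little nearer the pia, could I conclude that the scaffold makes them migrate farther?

Variation in embryo age is the obvious objection, but both groups come from the same brain.

I'm less comfortable that the delivery itself assigns cells to groups, using two molecules of very different lengths. When a field pulls a mixture through a dense material, compact molecules tend to get farther. Recipients of only the fast component may then differ from the rest in where they started.

Here the material is the progenitor zone, where position reflects age. GFP could reach older cells already leaving the ventricle, while the scaffold plasmid stays near its surface. Cells there produce later neurons, which climb past their predecessors. My controls would be older and deeper even if the scaffold did nothing.

In mouse cortex, the larger plasmid does favour later-born, superficial neurons, and the smaller also marks a deeper fringe, probably through this kind of sieving. Dilution of the large plasmid would predict the reverse. For rat it's only a suspicion, but it's enough to block my conclusion.

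I'll pad the GFP plasmid to 11 kb and run both preparations uncut to check for similar supercoiling. That should largely remove the GFP-only cells, so controls will be littermates given an inert tagged construct of equal length. To learn whether the original design misleads, I'll also pair that inert construct with the short GFP and compare soma-to-pia distances within each brain. If the shift appears there too, it needs no scaffold to explain it.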